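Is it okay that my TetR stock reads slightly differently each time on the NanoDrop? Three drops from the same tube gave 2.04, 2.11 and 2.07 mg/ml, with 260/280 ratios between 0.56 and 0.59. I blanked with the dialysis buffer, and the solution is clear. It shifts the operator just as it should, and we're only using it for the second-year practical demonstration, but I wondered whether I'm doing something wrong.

Yes, that's completely normal, and you're doing nothing wrong. Your readings average 2.07 mg/ml and all fall within 2% of that, which is ordinary scatter for protein on a NanoDrop. The ratios are what you'd expect for protein with very little nucleic acid, dialysis buffer is the right blank, and the shift shows that your TetR is active.

Label the tube 2.1 mg/ml and use it for the practical at the dilution that already works. If you're freezing it, make one aliquot per session to save repeated thawing.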